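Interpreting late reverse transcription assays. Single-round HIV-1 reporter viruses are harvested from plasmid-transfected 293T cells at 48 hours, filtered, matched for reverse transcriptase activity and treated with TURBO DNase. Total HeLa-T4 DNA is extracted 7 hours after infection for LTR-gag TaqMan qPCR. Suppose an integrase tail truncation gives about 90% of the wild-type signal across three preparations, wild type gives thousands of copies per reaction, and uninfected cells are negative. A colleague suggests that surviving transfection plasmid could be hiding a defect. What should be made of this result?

If this result later proved wrong, I would look first where my colleague is pointing. The proviral plasmid contains the LTR-gag amplicon, filtration does not remove it, and some can escape DNase inside precipitates or membrane material. Uninfected cells never receive the inoculum, so their negative result says nothing about carryover.

How much would it take, though? If both stocks carry similar background and the mutant really makes half as much DNA, a reading of 90% requires plasmid to supply 80% of the wild-type signal. Hiding a tenfold defect requires nearly 90%. By contrast, a background of 10% would only move the true value from 90% to about 89%. Alternatively, the mutant alone could be heavily contaminated, but its excess would have to bring it close to wild type in three separate preparations.

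Concealment therefore needs thousands of plasmid copies per reaction, after digestion with a nuclease that works well at the salt concentration of medium and after recovery of only the cell-associated DNA. That can happen if digestion consistently fails, but I would ordinarily expect a minor residue. Seven hours is long enough for substantial late reverse transcription, and thousands of copies is a reasonable yield from a real infection. Nor is the result biologically surprising, since the distal integrase tail can tolerate shortening.

I would read this as a truncation that supports approximately normal late reverse transcription, with plasmid unlikely to be hiding a substantial defect. The 10% difference is not evidence of impairment, and the assay says nothing about nuclear entry or integration. To answer my colleague directly, I would infect with each stock in the presence of efavirenz and subtract the remaining signal. I expect it to fall to a small fraction of the untreated value, leaving the ratio essentially unchanged.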